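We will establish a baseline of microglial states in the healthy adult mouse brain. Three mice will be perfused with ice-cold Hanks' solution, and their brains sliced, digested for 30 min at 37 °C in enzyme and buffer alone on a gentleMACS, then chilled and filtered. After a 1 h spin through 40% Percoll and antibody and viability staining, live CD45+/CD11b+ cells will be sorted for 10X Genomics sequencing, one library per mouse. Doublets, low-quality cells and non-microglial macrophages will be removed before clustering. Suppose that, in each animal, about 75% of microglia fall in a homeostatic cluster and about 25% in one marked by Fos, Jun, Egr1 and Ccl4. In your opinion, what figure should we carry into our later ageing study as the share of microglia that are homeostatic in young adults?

The telling detail is the 30 min digestion at 37 °C without transcription or translation inhibitors. Microglia are alive and surrounded by damaged tissue during this step, and immediate early genes can be induced within minutes. Fos, Jun, Egr1 and Ccl4 are just what that response would produce.

This is ample to explain a cluster containing a quarter of the cells. Cold perfusion does not protect against later warming, and chilling afterwards preserves the new transcripts. The responding cells are viable and will pass quality filters. Agreement among three mice is no reassurance, because all received the same treatment.

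I would not carry 75% forward. The true homeostatic share is probably well above 90%, but these data cannot fix it, since any cells that expressed those genes in life are mixed with the induced ones. Old microglia may also respond differently to digestion, confounding the age comparison.

Repeat the baseline with cold mechanical dissociation, or with actinomycin D, triptolide and anisomycin, check Fos and Ccl4 in rapidly fixed sections, and use that protocol at every age.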